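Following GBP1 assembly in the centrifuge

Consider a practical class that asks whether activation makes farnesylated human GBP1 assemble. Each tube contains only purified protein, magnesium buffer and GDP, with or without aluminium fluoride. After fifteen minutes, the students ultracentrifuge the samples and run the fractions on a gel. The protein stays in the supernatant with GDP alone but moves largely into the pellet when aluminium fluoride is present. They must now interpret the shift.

The usual approach is to treat pelleted protein as assembled protein, and its flaw is that a pellet cannot separate membrane coats from free polymers. This matters when vesicles are present. Beside Folch fraction I liposomes, activated GBP1 mainly builds free discs and stacks, even if phosphatidylserine or PI(4,5)P2 supplies more negative charge. With brain polar lipid extract, or Folch containing 25% cholesterol, it binds the bilayer. Either product sediments. Laboratories differ on these lipid preferences, so anyone adding vesicles should test whether they apply locally.

The class's tubes, however, contain no membranes. A coat cannot form, and the ordinary interpretation stands.

Measure the band intensities from equivalent portions of pellet (P) and supernatant (S), and calculate the sedimented fraction as P/(P + S). The increase over the GDP control measures activation-dependent self-assembly. No membrane-binding assay is needed.

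To see the product, dilute an unspun sample tenfold and stain it. Expect discs roughly 59 nm wide, which resemble short striped tubes when stacked and viewed from the side.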